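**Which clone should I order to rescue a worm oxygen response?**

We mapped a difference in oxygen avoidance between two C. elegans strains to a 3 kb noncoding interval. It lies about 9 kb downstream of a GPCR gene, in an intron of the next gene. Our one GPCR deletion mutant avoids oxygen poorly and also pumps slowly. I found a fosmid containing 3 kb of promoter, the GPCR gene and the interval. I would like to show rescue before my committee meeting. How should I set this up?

**Best answer**

Order overlapping fosmids reaching far out on both sides, and inject them together in your first round. Your interval shows where the strains differ. It says nothing about essential elements that are identical in both, and those could be well upstream of your 3 kb promoter. That single clone could therefore fail even if you have the right gene.

1. Confirm the gene with an independent allele and complementation tests. Otherwise you will be unable to interpret a failure.
2. Choose clones that together supply roughly 25–40 kb upstream and 25–40 kb downstream. This usually takes two or three fosmids, which can recombine through their overlaps within an array. Include the entire neighboring gene, and keep the upstream side long even though your variant is downstream.
3. Inject the mutant with about 10 ng/µL of each fosmid plus a fluorescent marker.
4. At the same time, inject each fosmid separately, a compact GPCR construct and the marker by itself. Markers can shift behavior.
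5. Score at least three independent lines per mixture in at least three assays each. Treat oxygen avoidance and pumping separately, since correct expression in one tissue does not guarantee it in another.
6. If only the combination rescues, trim from each end to find what is required. Also test a version with the GPCR disrupted, because a span this large carries other genes.
7. If nothing rescues, go wider or make arrays with complex genomic carrier DNA before abandoning the candidate.

If you later build a reporter, use it to argue for a site of action only if it rescues oxygen avoidance.

The flank sizes are a starting guess from one locus, where neither the minimum length nor the separate need for each side was established. Extra DNA might supply enhancers or simply prevent silencing. Trimming will show how much your gene needs.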